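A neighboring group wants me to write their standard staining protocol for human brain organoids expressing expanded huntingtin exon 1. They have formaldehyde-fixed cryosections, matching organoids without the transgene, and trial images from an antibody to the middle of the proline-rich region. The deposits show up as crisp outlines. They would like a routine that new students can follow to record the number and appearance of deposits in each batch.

Whatever I write will be repeated for years, so it should not rest on one clone. An outline invites students to record a hollow or impenetrable deposit, although another antibody to that same region might stain it right through. They could also overlook deposits altogether.

I will verify that the existing antibody recognizes the mixed segment, then make double labeling the default, adding an antibody to the uninterrupted proline stretches from a second host. Retrieval stays out because it may disturb the comparison, and transgene-free sections go into every run. Since these tendencies come from other preparations and are mostly qualitative, I will audition several partner clones on the organoids themselves.

The worksheet will have a row for each deposit seen by either antibody. Students will trace intensity across its center and enter ringed, filled or unlabeled under each channel.

The interpretation note will be brief. An outline filled by the partner points to regional differences in available epitopes and makes wholesale antibody exclusion unlikely. Outlines with every clone leave the cause undetermined.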